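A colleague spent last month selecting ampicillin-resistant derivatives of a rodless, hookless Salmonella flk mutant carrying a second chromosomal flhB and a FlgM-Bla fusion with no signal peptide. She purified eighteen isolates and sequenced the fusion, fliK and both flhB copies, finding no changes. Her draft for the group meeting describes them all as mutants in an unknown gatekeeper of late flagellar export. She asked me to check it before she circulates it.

The gatekeeper claim is premature, since an unaltered fusion does not establish flagellar export. Covering flhB enriches secY (prl) mutants, which send signal-less proteins through Sec and could account for around half her collection.

She should retest every isolate after deleting fliP, then examine secY wherever resistance survives. The remainder need fliP, fliQ and fliR sequenced, because partial pore defects allow FliK to trigger late export without any rod or hook. Removing fliK should abolish resistance in that class. Only isolates left unexplained justify searching for a new gene.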